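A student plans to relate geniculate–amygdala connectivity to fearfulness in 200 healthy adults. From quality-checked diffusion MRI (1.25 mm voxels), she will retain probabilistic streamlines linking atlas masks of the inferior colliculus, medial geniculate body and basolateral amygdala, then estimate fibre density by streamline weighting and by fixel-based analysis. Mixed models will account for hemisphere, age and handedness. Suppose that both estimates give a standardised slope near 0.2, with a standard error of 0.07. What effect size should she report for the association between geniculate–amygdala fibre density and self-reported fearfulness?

My first question is whether the precision is believable, because each person contributes two hemispheres but only one fearfulness score. Treating those as 400 independent observations would give a standard error near 0.05. For 200 people and a weak association, I expect about one over the square root of 200, or 0.07. That matches hers, so I see no sign of double counting.

Next I wonder about head size and sex, which can relate to both diffusion measures and reported fear. To explain the whole slope, a confounder would need correlations of roughly 0.45 with each. More plausible values of 0.2 to 0.3 would shift it by roughly 0.04 to 0.09, and not necessarily upwards. That merits a sensitivity analysis, but gives me no reason to replace her estimate.

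Could selection have inflated it? It would if she picked the strongest of many tracts or questionnaires, but she describes one planned association, with both estimates in hand. Their agreement suggests that the result does not hinge on the density metric. They share scans and participants, though, so I would not pool them to narrow the interval.

She should report a standardised slope of about 0.2, with a 95% confidence interval of about 0.06 to 0.34, for each method, adjusted for hemisphere, age and handedness. That is a small positive association, corresponding to roughly 4% of the variance. I would describe it as an association with estimated fibre density along the reconstructed route, without implying causation.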